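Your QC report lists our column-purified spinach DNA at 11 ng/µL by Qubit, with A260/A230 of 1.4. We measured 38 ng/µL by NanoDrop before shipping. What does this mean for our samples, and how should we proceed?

Plan around 11 ng/µL. Qubit measures double-stranded DNA, whereas NanoDrop also counts RNA and other absorbing material, so the gap probably doesn't reflect shipping loss. The 1.4 ratio (ideally about 2.0) suggests salt or plant carryover, although it is less reliable in dilute samples.

- If concentration and total amount meet your application's requirements, ask to proceed with a few trial libraries.
- If either purity or concentration falls short, request a bead cleanup with a smaller elution. Expect 50 µL to give roughly 20 µL at 20 ng/µL. Treat with RNase first if that was omitted or a gel shows RNA.
- If total DNA is insufficient, re-extract young leaves with RNase and an extra wash, and check by Qubit before shipping. If you use Norgen's CTAB-based kit, compare lysis at 25 and 65 °C on split samples, since skipping the heat can improve yield and A260/A230, though spinach may not respond.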